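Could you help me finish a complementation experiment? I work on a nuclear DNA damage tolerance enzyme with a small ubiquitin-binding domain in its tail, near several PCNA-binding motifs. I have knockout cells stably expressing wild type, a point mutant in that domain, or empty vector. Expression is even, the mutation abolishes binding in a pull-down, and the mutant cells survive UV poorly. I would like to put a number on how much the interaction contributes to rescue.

First, make a construct that lacks the whole domain and test it beside your point mutant. A mutated domain can do more harm than a missing one. In human Polη, point mutants of the ubiquitin-binding zinc finger can accumulate poorly on chromatin and rescue badly, yet a nuclear-targeted truncation without the finger rescues considerably. Neither even expression nor a pull-down would reveal this.

1. Confirm that your deletion preserves folding and catalytic activity, since the approach depends on both. Replace any nuclear localization signal you remove.

2. List what else is deleted. If a PCNA-binding motif goes too, make a full-length control with only that motif mutated.

3. Look for redundancy, which can conceal a real contribution. Change the conserved hydrophobic residues of all remaining PCNA-binding motifs to alanine in both the full-length and shortened proteins. Poorer rescue by the shortened one supports a role for the domain.

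4. Fractionate every line, with and without UV. Remove soluble proteins with mild detergent, release chromatin proteins from the pellet with micrococcal nuclease, and immunoblot whole-cell, soluble, chromatin and insoluble samples. Foci cannot replace this, because a protein can reach chromatin and work without forming them.

5. Obtain survival curves from stable pools with comparable expression and read off the dose leaving 37% alive. For each construct, the fraction of rescue lost is (wild type − construct)/(wild type − vector).

6. Compare the designs. If the point mutant is scarce on chromatin and rescues worse than the deletion, lost binding does not explain the excess, since neither binds. Report the deletion's fraction minus that of the control from step 2. If the designs agree and both reach chromatin normally, your attribution is more secure.

State that the deletion may remove other contacts or bypass regulation. The Polη precedent rests on ectopic expression in transformed fibroblasts and short-term viability assays with caffeine. The cause of the extra defect is unproven, and its size may depend on the substitution and assay, so let your own comparison decide.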